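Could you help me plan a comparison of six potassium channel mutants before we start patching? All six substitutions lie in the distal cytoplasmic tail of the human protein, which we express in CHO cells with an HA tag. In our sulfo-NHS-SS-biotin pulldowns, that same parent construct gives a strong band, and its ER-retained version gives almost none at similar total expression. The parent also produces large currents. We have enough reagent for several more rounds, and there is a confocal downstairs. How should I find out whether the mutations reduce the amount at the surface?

Carry on with biotinylation. It misleads when a protein has no accessible extracellular amines, or when mutations alter the few it has, because a faint band can then reflect poor labeling. Your exact parent construct already labels far above its retained control, and your substitutions are in the distal tail, away from the lysines the reagent meets. You can reasonably read band differences as differences in surface abundance.

1. Transfect the parent, the retained version and all six mutants in parallel. Add a parent dish that will receive no biotin, to reveal nonspecific binding to the beads.
2. Wash healthy monolayers with ice-cold PBS containing calcium and magnesium. Keep Tris and other primary amines out of the labeling buffer.
3. Add freshly dissolved sulfo-NHS-SS-biotin at 0.5 mg/mL for 30 minutes on ice, where endocytosis is suppressed.
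4. Quench with 100 mM glycine in cold PBS and wash. Lyse in detergent with protease inhibitors and no reducing agent, then clear the lysates.
5. Save some of each lysate as input, and incubate equal amounts of protein with excess streptavidin beads. Wash thoroughly and elute in reducing sample buffer, warming gently because channels can aggregate when boiled.
6. Blot inputs and eluates for HA within the detector's linear range. Probe for Na/K-ATPase to check recovery and for a cytosolic protein to check leakage.
7. Divide each eluate signal by its input signal, correcting for the proportions loaded, and express the ratio relative to the parent. Report surface and total signals separately too, so that low expression is distinguishable from poor delivery.
8. Repeat with independent transfections, and treat differences within replicate variation as ties.

You do not need the confocal for this question. Go on to patching afterward, since mutants with equal surface levels can still carry different currents.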